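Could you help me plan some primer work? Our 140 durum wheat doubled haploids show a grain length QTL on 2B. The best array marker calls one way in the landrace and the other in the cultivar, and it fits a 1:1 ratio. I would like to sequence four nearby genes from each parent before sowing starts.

Confirm that both parents have that stretch of 2B first. A marker can behave perfectly inside a lost segment, probably by detecting the 2A counterpart.

Retrieve the markers your missing-data filter rejected and arrange them by position. Neighbours dropping out together in one parent and the same seventy or so lines suggest loss. Next, amplify 2A and 2B together across bases that distinguish them, and Sanger sequence each parent. Overlapping peaks support both copies, whereas 2A bases alone suggest 2B is absent. An empty 2B-specific PCR could not distinguish absence from primer failure.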